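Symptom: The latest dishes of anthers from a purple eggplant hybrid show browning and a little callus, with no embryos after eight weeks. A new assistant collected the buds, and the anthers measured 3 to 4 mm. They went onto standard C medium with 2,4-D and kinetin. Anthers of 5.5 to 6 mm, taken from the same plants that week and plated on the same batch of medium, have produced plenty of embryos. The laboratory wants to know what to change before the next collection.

The longer anthers from these same plants made embryos on this very batch of medium. That shows the genotype responds to C medium and the batch was sound, leaving bud stage as the likely fault. The short anthers probably held cells too young to respond.

The induction medium becomes the suspect when a genotype gives only callus even though its anthers are correctly staged. In that case it is worth testing half-strength MS with 1.5% sucrose and 2 mg/L zeatin riboside. This hybrid has no such difficulty, so keep C medium and correct the collection.

Sort some buds by anther length, squash an anther from each class, and find the class richest in vacuolate microspores. It will probably be near the 5.5 to 6 mm that already worked. Give the assistant reference buds, and have one anther measured from each bud before plating. Incubate as usual, with eight days at 35 °C in darkness followed by 25 °C in diffuse light. Record embryos separately from callus, and check that the yield returns to its normal level. Repeat the microscopy for any new genotype.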